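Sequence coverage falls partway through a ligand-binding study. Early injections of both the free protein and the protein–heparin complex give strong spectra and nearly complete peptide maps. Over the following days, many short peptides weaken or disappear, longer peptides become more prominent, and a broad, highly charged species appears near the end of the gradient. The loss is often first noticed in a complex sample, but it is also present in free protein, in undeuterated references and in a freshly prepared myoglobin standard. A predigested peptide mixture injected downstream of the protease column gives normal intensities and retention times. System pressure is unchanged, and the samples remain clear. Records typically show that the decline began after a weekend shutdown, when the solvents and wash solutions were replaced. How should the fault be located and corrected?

The protease column has most likely lost activity. Longer peptides and a late, highly charged species, probably intact protein, indicate incomplete digestion. The myoglobin result rules out your samples, and the normal predigested mixture clears the downstream LC and spectrometer. Given the timing, suspect a wrong solvent or wash. Pepsin is irreversibly inactivated near neutral pH and above, with no change in pressure.

Work in this order so that you don't ruin a replacement column:

1. Check everything replaced at shutdown. Measure the pH of the digestion solvent, washes and a mock quenched sample, and confirm that each line is in the right bottle. Digestion should run near pH 2.5. Look for base, detergent or strong organic solvent reaching the protease, and find out what it sat in over the weekend.

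2. Remake the solutions and purge the lines with the column disconnected. Confirm the digestion temperature, flow and valve timing, since colder or faster passage also reduces cleavage.

3. Reconnect, equilibrate for 30 minutes and inject myoglobin. If the original peptide map returns, the conditions were wrong and the enzyme survived.

4. If it doesn't, try several injections of 1.5 to 2 M guanidine hydrochloride at pH 2.5, within the manufacturer's limits. Recovery suggests fouling, perhaps by heparin-containing deposits that the new wash failed to clear. First noticing the loss in a complex sample is weak evidence against heparin by itself.

5. If digestion stays poor, fit a known good column. Recovery confirms that the old one needs replacing. Without a spare, digest myoglobin with roughly equimolar pepsin for 3 to 5 minutes on ice and inject it downstream, which also gives you a fallback method.

Afterward, store the column in the recommended acidic solution and track myoglobin peptide lengths and undigested signal daily. Repeat the runs collected since the shutdown, with free and bound samples interleaved and fresh controls, because altered digestion can change deuterium recovery even for peptides you still detect.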